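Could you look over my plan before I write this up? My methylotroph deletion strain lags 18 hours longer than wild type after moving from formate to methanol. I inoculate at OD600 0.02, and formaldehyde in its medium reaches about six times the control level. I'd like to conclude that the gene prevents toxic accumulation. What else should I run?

Measure formaldehyde inside the cells first. A strain that loses metabolites too easily can give both your lag and your sixfold signal with an ordinary internal pool.

Raise the inoculum to OD600 0.2 to get usable pellets. Every two to three hours, plate both strains for viability and spin down 5 mL. Drain completely, bead-beat in a known buffer volume, and run a Purpald assay. Multiply lysate concentration by buffer volume over total cell volume. Your conclusion gains support, though not proof, if the mutant exceeds wild type internally as its viability drops.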